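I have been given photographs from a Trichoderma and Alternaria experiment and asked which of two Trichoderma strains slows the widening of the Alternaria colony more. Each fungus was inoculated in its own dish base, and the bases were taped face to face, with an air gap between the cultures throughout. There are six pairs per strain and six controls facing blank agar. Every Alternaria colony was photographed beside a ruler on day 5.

Could the pictures be hiding anything I need? When Trichoderma enters another colony, it can spread underneath or thicken without covering more surface, and measuring that colonization takes a whole-colony harvest and specific qPCR. But these fungi never touched, so there is no invading mycelium to miss. The question concerns colony width, which I can see. I will average two perpendicular diameters per colony, calculate inhibition as 100 × (1 − treated diameter/mean control diameter), and compare the strains with each dish pair as one replicate.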